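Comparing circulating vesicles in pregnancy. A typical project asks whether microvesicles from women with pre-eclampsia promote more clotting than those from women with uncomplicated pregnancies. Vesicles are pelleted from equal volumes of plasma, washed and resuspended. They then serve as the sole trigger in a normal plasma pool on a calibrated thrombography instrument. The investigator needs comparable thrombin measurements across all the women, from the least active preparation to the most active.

Prepare the pool in two ways. First, collect it in citrate tubes selected for low contact activation, such as Sarstedt Monovette 0.106 M, to keep the blank flat. Second, and most importantly, neutralise its tissue factor pathway inhibitor with inhibitory antibodies, starting at 100 µg/mL for 15 minutes at 37°C. Leaving out corn trypsin inhibitor and phospholipid is necessary but insufficient, because the natural inhibitor still leaves weak preparations with incomplete, erratic curves. Supporting evidence is modest, so check each batch for flat antibody-treated blanks and healthy-donor curves that return to baseline within 90 minutes.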